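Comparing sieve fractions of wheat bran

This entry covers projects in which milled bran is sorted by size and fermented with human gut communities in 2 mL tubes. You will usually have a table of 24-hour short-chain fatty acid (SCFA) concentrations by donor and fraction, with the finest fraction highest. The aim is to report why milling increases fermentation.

1. Include washed inert beads matching each fraction, at 0, 30, 120 and 500 mg. Particles can modestly increase SCFA without being eaten, especially fine ones, so bran alone cannot establish nutrient access as the cause.
2. Feed bead tubes and bead-free controls equally, because starvation conceals the response. Use 5% glucose, at which the effect can persist for 24 hours, and also a level giving bran-like yields.
3. Run 20 mg bran and bran-free controls in minimal medium with 0.05% glucose, which feeds the control without swamping the bran.
4. Inoculate all conditions at 1% from overnight cultures of the same five or more donors, to allow paired comparisons. Incubate anaerobically at 37°C for 24 hours.
5. Fit SCFA ~ bead size + bead mass + (1 | donor) to account for donor baselines.
6. Compare bead and bran size gaps at similar area, calculated as 6 × mass / (density × diameter). The materials differ, so subtraction is rough.
7. Check sterile and inoculated pH and a second bead material, because glass can release alkali.
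8. Report your own bead effect, since evidence from other labs is inconsistent.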